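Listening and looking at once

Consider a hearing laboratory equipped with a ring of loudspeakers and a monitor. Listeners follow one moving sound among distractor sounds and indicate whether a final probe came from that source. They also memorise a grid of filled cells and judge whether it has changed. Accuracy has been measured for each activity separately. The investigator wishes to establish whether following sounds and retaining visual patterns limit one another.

The two tasks should occupy the same interval. It is tempting to show the grid, run the listening task, and test the grid afterwards. However, the enclosed task may receive priority while the pattern must survive it. Interference can then surface only in memory, even with equal difficulty and no intervening response.

Cue the target sound while the grid is visible, allowing time to encode both. Blank the grid as the sounds move. At the end, deliver the probe sound and test grid together, and only then signal which single judgement is required, selecting it randomly. For baselines, retain all stimuli and tell listeners which set to disregard. Adjust each task individually to roughly 75% correct.

For each task, calculate ln[s/(1−s)] − ln[d/(1−d)], where s and d are the proportions correct alone and combined. Positive values for both indicate mutual interference, which may include competition during encoding. A loss in only one calls for scrutiny of timing and priority.

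The procedure derives from limited work on visual tracking. With sounds, examine each listener's costs rather than assuming their size.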